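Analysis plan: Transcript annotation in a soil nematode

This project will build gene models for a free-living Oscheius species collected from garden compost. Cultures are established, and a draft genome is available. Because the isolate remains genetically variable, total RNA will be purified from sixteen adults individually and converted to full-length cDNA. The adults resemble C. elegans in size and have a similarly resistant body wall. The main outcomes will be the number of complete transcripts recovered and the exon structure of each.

Intact adults will be bead-milled directly in RLT with 1% beta-mercaptoethanol, followed by column purification. No detergent and proteinase K incubation will precede milling. In C. elegans, that treatment can fragment RNA without diminishing recovery, and such damage here would truncate our gene models. Concentration alone will therefore never qualify an extraction.

Because the supporting evidence is narrow and may not transfer between species, we will first require an RNA Quality Number of at least 8 from three pools of about 30 adults. Individual libraries will be screened for short cDNA and 3′ bias before annotation.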